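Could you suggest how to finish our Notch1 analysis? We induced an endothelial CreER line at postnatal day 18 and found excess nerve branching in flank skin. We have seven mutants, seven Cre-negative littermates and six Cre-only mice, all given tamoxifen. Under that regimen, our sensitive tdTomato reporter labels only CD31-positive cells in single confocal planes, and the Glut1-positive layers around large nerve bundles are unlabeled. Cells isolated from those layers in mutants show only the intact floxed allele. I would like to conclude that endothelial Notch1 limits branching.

You can work toward that conclusion with the animals you have. I would hesitate if your line also deleted in perineurium, as Cdh5-CreERT2 can in skin. Those sheath cells express VE-cadherin, and removing a receptor from them can change branching. However, your Glut1-positive sheaths are unlabeled and keep the intact allele, and you examined large bundles, where they are easiest to find. Your driver already separates the candidates at this dose and age.

Start by confirming Notch1 loss in sorted endothelial cells. Next, stage the hair follicles and compare matched flank regions, because innervation changes through the hair cycle. Have someone unaware of genotype trace the nerves and calculate branch points per millimeter. Reduce the measurements to one value per mouse, then compare mutants with each control group and give confidence intervals. Measure vessel density in the same samples, since the nerves may be responding to an altered vascular bed.

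If mutants differ from both controls, attribute the effect to endothelial Notch1 and include your specificity data in the figure.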